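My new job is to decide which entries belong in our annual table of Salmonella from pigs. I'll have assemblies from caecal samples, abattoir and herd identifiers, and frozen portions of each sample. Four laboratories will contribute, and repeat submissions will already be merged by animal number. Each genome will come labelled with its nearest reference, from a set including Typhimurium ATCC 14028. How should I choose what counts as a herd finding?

Double counting is what I'd normally fret about, but the merging takes care of it. The reference labels are more awkward, because one names a strain kept on benches everywhere, and I'll be inclined to treat that as its provenance. That assumes anything living wild would have diverged. It needn't have, if a common stock gets out repeatedly and each line is short-lived, though that explanation is only an inference.

Whatever the reason, 14028 descendants do occur in livestock. If I delete close matches, I risk declaring infected herds negative. Accepting them unexamined could let real contaminants in.

So core distance won't decide, since even an exact match doesn't prove a laboratory origin. I'll list these as "source unresolved" and ask each laboratory which controls it really used on the relevant days. I'll check assemblies for engineered markers, indicating a laboratory, and new natural plasmids or prophages, favouring the field, expecting most to have neither. I'll see whether laboratories without the strain recover it independently, and request reculture of the frozen portion or, preferably, fresh herd samples tested elsewhere. An entry comes out only on independent evidence of contamination.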